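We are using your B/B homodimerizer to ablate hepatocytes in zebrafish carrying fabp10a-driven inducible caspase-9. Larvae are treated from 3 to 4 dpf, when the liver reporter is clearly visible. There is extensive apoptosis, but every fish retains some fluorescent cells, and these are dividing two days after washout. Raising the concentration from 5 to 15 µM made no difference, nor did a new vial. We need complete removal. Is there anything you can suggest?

You may be treating too early. The liver is still growing rapidly, and immature cells probably switch on caspase-9 only after washout, so more dimerizer won't help. This is unconfirmed in liver, so find when proliferation falls using 48-hour EdU labelling of untreated larvae at successive ages. Then compare treatments before and after that fall, using 5 µM for 48 hours, refreshed daily.

If cells still survive, suspect variegation or silencing. Stain for the construct's tag or transcript at washout. If survivors are weak or negative, breed from the most uniformly expressing carriers, try homozygotes, or use an independent insertion. Failing that, cross in fabp10a-driven nitroreductase and add 10 mM metronidazole for 36 hours at the later age.

Score completeness at washout and over the next two days, counting intact cells because clearance continues and debris stays fluorescent. After severe ablation, biliary cells generate new, dividing hepatocytes within a day or two, so even complete killing will be temporary unless you continue treatment.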